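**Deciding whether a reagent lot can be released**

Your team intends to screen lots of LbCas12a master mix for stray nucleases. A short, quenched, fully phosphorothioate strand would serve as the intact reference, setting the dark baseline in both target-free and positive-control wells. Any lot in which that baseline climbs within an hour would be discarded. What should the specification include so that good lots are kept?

Specify a reference with locked nucleic acid (LNA) at every position. Target-activated LbCas12a itself cuts fully phosphorothioate strands, and fully 2′-O-methyl ones, so your rule could condemn clean lots. Full LNA prevents that cleavage, whereas partial LNA just retards or redirects it.

Reports from different labs are mixed, so qualify the reference in a trusted lot. Run it and unmodified DNA for two hours, each with and without target. If only the DNA rises above its target-free baseline, write the LNA reference into the specification and judge contamination from target-free DNA wells.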